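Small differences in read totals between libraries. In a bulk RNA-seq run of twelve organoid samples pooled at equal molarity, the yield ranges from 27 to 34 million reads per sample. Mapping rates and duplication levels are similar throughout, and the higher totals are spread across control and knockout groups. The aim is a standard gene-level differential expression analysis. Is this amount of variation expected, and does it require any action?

Yes, this is expected, and it needs no corrective action. A range of 27 to 34 million reads is only about 1.26-fold, which is good for an equimolar pool. Small differences in library quantification, pipetting and clustering efficiency easily account for it, and every sample has enough depth for gene-level analysis.

You can go ahead with the usual workflow:

1. Give raw counts to DESeq2 or edgeR, whose normalization (size factors or TMM) handles depth differences. Downsampling would only discard information, and TPM values are unsuitable as input.
2. Filter out weakly expressed genes, for example by keeping those with at least 10 counts in as many samples as your smallest group contains.
3. Look at a PCA of variance-stabilized counts to see how the samples group, and confirm the labels against reads at the knockout site.
4. Include organoid line or preparation batch in the design if controls and knockouts were matched that way, then test at a false discovery rate of 5%. Wells from the same preparation should not count as independent biological replicates.

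For future runs, extra sequencing becomes worth considering when a library falls below roughly 10 to 15 million assigned reads.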